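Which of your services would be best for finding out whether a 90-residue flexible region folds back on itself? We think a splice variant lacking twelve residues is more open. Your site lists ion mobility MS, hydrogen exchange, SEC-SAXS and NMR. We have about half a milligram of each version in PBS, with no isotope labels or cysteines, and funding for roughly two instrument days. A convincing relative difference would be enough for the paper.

I'd choose SEC-SAXS, which measures compactness in solution, needs no labels and fits your budget.

- Concentrate each version to about 5 mg/mL, allowing roughly two 45 µL injections. Run them back to back in PBS with 2% glycerol to limit radiation damage.
- Request radii of gyration, distance distributions and dimensionless Kratky plots.
- Correct for length, because losing twelve of 90 residues alone shrinks a disordered chain's radius by about 8%. An equal or larger radius therefore supports opening.

Ion mobility is the fallback if the protein won't concentrate, or a large attached domain masks the difference. It needs only micrograms, so reserve 20 µg, but its evidence is gas-phase. If the region has oppositely charged stretches, include a run in about 20 mM ammonium acetate, since higher ionic strength can screen their attraction and open both versions. Hydrogen exchange often misses transient contacts, and mapping them by NMR would require labelled protein.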